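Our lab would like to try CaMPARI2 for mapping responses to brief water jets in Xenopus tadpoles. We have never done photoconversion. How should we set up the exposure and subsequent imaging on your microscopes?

I would photoconvert on the bench with a 405 nm LED, then image on a confocal with 488 and 561 nm lines. CaMPARI2 turns irreversibly red where violet light and high calcium coincide, so the steps can be separate.

1. Screen for bright green expression, ideally in albinos. Injected mRNA fades over days, so older tadpoles may need electroporation or a transgene.
2. Hold the unanesthetized tadpole in low-melting agarose, freeing the skin that the jet will hit.
3. Illuminate the whole brain, starting around 100 to 200 mW/cm² measured at the sample. Wear violet-blocking glasses.
4. Trigger the LED about half a second after the valve, giving about one second of light per jet, since conversion can be strongest 500 to 750 ms after a brief stimulus. That lag may not hold in every preparation, so check earlier and later onsets too. Pilot 10, 20 and 40 jets, 30 seconds apart to limit habituation.
5. Include light-only, jet-only and untreated siblings, plus pentylenetetrazol with light as a positive control. Choose the delay and dose that best separate stimulated from light-only animals.
6. Anesthetize in 0.02% buffered MS-222 and wait ten minutes, since calcium dims the green signal.
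7. Within an hour or two, collect sequential stacks at roughly 500 to 550 and 570 to 650 nm, ideally with a 20x water objective. Keep settings fixed and compare background-subtracted red/green ratios.

Keep the confocal's 405 laser and DAPI illumination off, since either adds conversion. Bring a positive control to your first session to set the red gain.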